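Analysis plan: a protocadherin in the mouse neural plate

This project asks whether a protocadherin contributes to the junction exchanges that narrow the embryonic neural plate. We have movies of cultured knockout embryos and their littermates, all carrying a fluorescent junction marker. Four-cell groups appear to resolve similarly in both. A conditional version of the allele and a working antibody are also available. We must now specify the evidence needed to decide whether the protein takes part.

Rationale. Which junction survives an exchange can depend on its adhesion relative to its competitors. A whole-embryo knockout may preserve that relationship, and filming more knockouts would leave the ambiguity intact. Our decision will therefore rest on mosaics, analyzed by the position of the mutant cells.

Material. We will induce sparse Cre recombination to produce small, marked clones carrying the same deletion as the knockout. We will allow time for existing protein to decay and confirm its loss by staining, since reporter activation does not guarantee deletion.

Annotation. For every quartet, we will record the position and genotype of its members and all bordering cells. Those outer cells count because adhesion at the perimeter may influence the exchange within.

Primary grouping. Quartets will be classified by mutation in the separating pair, the joining pair, or the surrounding cells, and by whether one or both cells of a pair are affected. Combinations will form their own classes. We will keep all classes apart, because an overall mosaic average could bury a strong positional effect.

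Outcome. Once matched wild-type exchanges have finished, each quartet will be called completed, old junction retained, stalled at a four-way vertex, or abnormally sorted. The defect fraction for a class is the sum of the last three categories divided by all quartets scored in it.

Comparisons. Each class will be set against entirely wild-type groups in the same embryos and against full knockouts. We will then ask whether sensitive positions agree with antibody localization and with mosaics of any known binding partner.

Interpretation. Excess failure in mixed groups would suggest sensitivity to unequal adhesion, but would not establish that natural differences drive narrowing. The reasoning is inferred from two interacting proteins in the fly retina and may not hold in mice. If every well-sampled class is normal, we will draw a firmer negative conclusion.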